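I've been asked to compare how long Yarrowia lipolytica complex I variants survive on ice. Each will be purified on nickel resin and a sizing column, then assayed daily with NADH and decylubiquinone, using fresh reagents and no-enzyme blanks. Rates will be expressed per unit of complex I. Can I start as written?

Ageing reagents are the obvious worry, but they'll be fresh daily. What bothers me is assigning all consumption to one consumer, because any other route swells the figure, especially as the real one fades. Sludge tests overstate polymer biodegradation this way: carbon leaves solution uneaten, probably by sticking to solids.

My second route is known to be NDH2, an alternative NADH dehydrogenase that can survive both columns in unpredictable amounts. It makes inactive variants look active and piericidin-resistant, so I could credit a dead sample with a long shelf life.

I'll switch to 200 µM deamino-NADH, which complex I accepts and NDH2 barely touches. Each day I'll include wild type with 1 µM piericidin A to define background. Once a variant sinks to that level, I'll record no detectable activity and stop normalising it to enzyme content.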